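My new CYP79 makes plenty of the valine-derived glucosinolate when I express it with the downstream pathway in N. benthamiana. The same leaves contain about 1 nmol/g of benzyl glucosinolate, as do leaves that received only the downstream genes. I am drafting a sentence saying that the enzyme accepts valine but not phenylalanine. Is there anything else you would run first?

The benzyl signal has survived beside a very active enzyme. Such enzymes can abolish the host background, so yours might be making all of it, and subtraction would hide that. Call phenylalanine unresolved. At matched strain doses, add a comparably active CYP79 that does not use phenylalanine, and report unsubtracted values beside both controls. If that enzyme removes the signal, yours may have weak activity. Suppression is sparsely documented, so confirm by measuring oxime formation in microsomes given phenylalanine alone. State that your profile applies to the downstream genes you used.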